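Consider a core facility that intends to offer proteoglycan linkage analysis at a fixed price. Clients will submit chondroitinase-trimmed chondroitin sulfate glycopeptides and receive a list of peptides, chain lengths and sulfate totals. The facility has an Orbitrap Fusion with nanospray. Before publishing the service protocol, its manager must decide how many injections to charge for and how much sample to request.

The customary plan budgets a positive run for peptides and a negative run for sulfates. Its flaw is the assumption that positive ionization removes most sulfates. For trimmed chains of 6 to 18 sugars in Fusion nanospray, loss at that stage is limited. Heavy loss occurs in HCD, by which time the precursor mass is known.

The protocol should accordingly assign peptides from HCD spectra and totals from precursors. The glycan contributes 993.2809 + 379.1115k + 79.9568s Da, with k disaccharides beyond the hexasaccharide and s sulfates. The analyst matches the precursor within 10 ppm and discounts any phosphate, revealed by a peptide + 212.0086 Da fragment.

Reports should give minimum counts until the facility's source has been checked by overlaying precursors 79.9568 Da apart. Counts are accepted when the lighter form is minor or chromatographically distinct. Failing that, the sample is repeated under softer conditions, which become standard if the lighter share declines. A constant share supports the original counts.

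The manager should price one positive-mode injection and request enough material for a repeat.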